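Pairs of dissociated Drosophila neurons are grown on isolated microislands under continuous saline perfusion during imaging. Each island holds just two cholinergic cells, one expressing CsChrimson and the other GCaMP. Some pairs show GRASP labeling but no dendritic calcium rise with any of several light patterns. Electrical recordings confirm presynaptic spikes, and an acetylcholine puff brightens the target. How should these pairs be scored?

A calcium signal reflects excitation minus the effect of inhibition, seen through a detection threshold. In a living brain, inhibition can cancel the visible response, so silence calls for reimaging after 15 minutes in 150-300 µM picrotoxin and 50 µM CGP54626, with drug-matched controls.

These islands contain only two cholinergic cells. With no inhibitory neurons present, that term drops out, leaving excitation below threshold. Skip the blockers, compare (F − F0)/F0 during stimulation with the prestimulus baseline, and score flat pairs as showing no detectable evoked calcium response.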